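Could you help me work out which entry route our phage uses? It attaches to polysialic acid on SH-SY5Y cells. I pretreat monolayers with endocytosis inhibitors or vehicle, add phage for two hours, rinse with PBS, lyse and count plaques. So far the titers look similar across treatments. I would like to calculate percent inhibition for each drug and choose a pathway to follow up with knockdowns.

Repeat the experiment with a soluble polysialic acid strip before you choose a pathway. Your present counts include phage stuck outside the cells, which could conceal even a strong block of entry. Acid risks cell damage with incomplete removal, and protease digestion won't eliminate infectivity. Excess free receptor releases the phage gently.

After two medium washes, give every well three fresh five-minute treatments with 1 mg/mL polysialic acid in medium at 37 °C. Keep each inhibitor present, because entry can continue meanwhile. Wash five times in PBS, detach briefly with trypsin, pellet and wash twice more.

For each drug and the vehicle, titer a lysed sample and an unlysed twin. Uptake is the first minus the second, and percent inhibition = 100 × (1 − drug uptake/vehicle uptake).

If a twin gives more than a small share of its lysate's plaques, increase the competitor or the rounds before calculating anything. This technique hasn't been widely tested, so include wells exposed at 4 °C and make sure stripping takes them to background.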